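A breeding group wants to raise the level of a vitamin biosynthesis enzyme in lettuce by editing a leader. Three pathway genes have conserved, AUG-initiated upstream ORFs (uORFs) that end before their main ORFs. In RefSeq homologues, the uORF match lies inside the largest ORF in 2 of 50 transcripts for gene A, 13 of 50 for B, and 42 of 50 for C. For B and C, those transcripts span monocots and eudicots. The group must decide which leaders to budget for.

**1. Which leaders should remain possible editing targets?**

Keep A and B. Calculate fused / (fused + separate), counting matches inside the largest ORF as fused and requiring at least ten transcripts. This gives 0.04, 0.26 and 0.84. Set aside C because it exceeds the plant cutoff of 0.3, after confirming that known regulators score below that cutoff in the same database release.

**2. Why keep B when its fusions span such distant plants?**

Genes with real regulatory uORFs can also produce fused splice variants, amounting to about a quarter of homologous transcripts across lineages. Dropping B could sacrifice a useful target. It remains unresolved, however, since N-terminal fragments can score similarly and evidence near the cutoff comes from a single family.

**3. What should precede editing B?**

Test its native leader against a reporter with the conserved region frameshifted and the frame restored before the stop. Normalize activity to a co-transfected control, then to normalized reporter mRNA. Increased mutant translation supports repression that editing might relieve, while no change is inconclusive. Inspect lettuce isoforms too, since an edit could also alter a fused protein.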